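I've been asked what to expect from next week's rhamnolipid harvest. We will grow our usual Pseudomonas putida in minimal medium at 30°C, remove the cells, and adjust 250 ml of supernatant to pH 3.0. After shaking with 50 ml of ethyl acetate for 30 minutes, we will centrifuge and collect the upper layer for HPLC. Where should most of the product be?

I'll be letting one layer speak for the whole sample. That goes wrong whenever much of the target lodges in something left behind, and the yield then reads low.

Here the candidate is an interphase, a band between solvent and water that probably holds product in a mat of protein. When it's substantial, the water can be almost emptied while the solvent gets far less than it should, and I would underrate the culture.

But its size depends on medium and pH. It's heavy at pH 1, appreciable at pH 6, and encouraged by peptide-rich broth. We have P. putida in minimal medium at pH 3.0, just where it stays slight. I'll tell them to expect most of the rhamnolipid in the ethyl acetate, and we'll collect and assay that layer as planned.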